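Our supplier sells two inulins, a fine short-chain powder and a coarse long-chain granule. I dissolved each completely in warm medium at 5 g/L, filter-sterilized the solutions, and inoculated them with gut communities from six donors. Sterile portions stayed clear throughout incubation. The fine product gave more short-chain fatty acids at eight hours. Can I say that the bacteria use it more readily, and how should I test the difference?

Data like yours arise when communities convert one dissolved carbohydrate to acids faster than another. A second explanation enters when solids remain in the culture. Inert particles can lift acid production a little, especially fine ones, even after 24 hours with 5% glucose. Not every lab finds this, so anyone comparing insoluble fractions should check with beads of varied size and mass in sugar-containing medium.

Your products were fully dissolved and stayed in solution. Their grain sizes vanished before the bacteria arrived, so you can skip the beads and use an ordinary paired analysis.

Subtract starting acid concentrations and average any technical replicates. For each donor, calculate the short-chain product's value minus the long-chain product's value. Plot the six differences and, if none is wildly out of line, run a paired t-test. Report the 95% interval as mean ± 2.571 × SD / √6, using the standard deviation of the differences.

If that interval lies above zero, you can say that the short-chain product was fermented to these acids more readily over eight hours.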